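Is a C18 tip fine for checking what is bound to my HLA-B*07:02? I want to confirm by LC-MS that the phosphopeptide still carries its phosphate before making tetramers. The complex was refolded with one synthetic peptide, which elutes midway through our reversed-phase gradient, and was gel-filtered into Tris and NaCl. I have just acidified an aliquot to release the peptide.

Yes, go ahead with C18. Switching to a hydrophilic interaction tip matters for cell-derived HLA mixtures, whose polar members may escape C18 while lysis detergents carry over and suppress signal. Your refolded complex supplies one well-retained peptide in clean buffer.

Load the acidified aliquot onto a conditioned tip, wash with 0.1% trifluoroacetic acid, and elute with somewhat more acetonitrile than your peptide needs on the gradient. Dry, redissolve and inject it. Compare its mass and retention time with the original stock, looking for a dephosphorylated form about 80 Da lighter.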